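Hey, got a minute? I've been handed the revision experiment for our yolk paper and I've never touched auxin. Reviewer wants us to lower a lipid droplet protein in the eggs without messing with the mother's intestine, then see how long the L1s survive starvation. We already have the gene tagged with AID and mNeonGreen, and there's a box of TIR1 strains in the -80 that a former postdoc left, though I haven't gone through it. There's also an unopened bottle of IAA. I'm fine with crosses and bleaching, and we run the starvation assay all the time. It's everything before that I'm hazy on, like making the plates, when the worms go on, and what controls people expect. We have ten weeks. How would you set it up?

I'd use germline TIR1, treat mothers from L4, and bleach for your usual assay. Look in the box for sun-1p::TIR1 or mex-5p::TIR1, avoiding eft-3p and ges-1p, which hit the intestine. If neither is there, order from the CGC today, even if you find gld-1p::TIR1. That driver acts mainly in the distal germline and can leave hatchling levels unchanged, though this may depend on the target.

- Spend weeks 1 to 3 crossing and homozygosing both loci.
- For plates, dissolve IAA at 400 mM in ethanol (70 mg/ml) and add 2.5 ml per litre of autoclaved NGM at about 55°C, giving 1 mM. Controls get ethanol alone. Store dark at 4°C for up to a month, and seed with concentrated OP50, since auxin slows lawn growth.
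- In week 4, pilot 0.1 and 1 mM for 24 hours from L4. Measure mNeonGreen in embryos, L1s and maternal intestine, which is the evidence your reviewer wants, and check hatching.
- Start three independent starvation replicates in weeks 5 and 6, leaving time for the curves to finish. Run the degron strain with and without TIR1, each with and without auxin, to catch leaky degradation and auxin's own effects. Keep auxin and ethanol out of the starvation buffer, since ethanol extends L1 survival.

Image the tagged strain this week. If the protein arrives from the intestine inside yolk granules, cytosolic TIR1 can't reach it, and you'd need to renegotiate the experiment. If it's germline-made but depletes poorly, try germline-restricted RNAi.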